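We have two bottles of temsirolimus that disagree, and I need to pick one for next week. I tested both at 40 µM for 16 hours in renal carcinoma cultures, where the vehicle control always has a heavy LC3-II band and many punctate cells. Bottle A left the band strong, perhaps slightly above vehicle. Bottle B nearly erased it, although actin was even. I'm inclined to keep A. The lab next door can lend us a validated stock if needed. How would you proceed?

Borrow that stock, because B may be the active bottle. Your controls point to brisk basal autophagy. An mTOR inhibitor can push degradation ahead of formation in cells like these, emptying the LC3 pool, whereas inactive material would leave the heavy band in place.

Start by learning what the validated stock does at your dose and time, with medium and subconfluent density held steady. Repeat this independently at least three times to get a range of drug-to-vehicle ratios. Depletion has been shown in just one line at high dose, so it needs checking in yours.

Next, test both bottles and vehicle with and without 40 µM chloroquine. Measure survival, as you are near the 18 hours by which the combination can kill. Chloroquine alone must build up LC3, and the validated stock must work, for the experiment to count.

If that stock depletes LC3, keep B provided its puncta and LC3-II reductions are in range, chloroquine blocks them, and B alone eliminates phospho-S6. In that case, quarantine and retest A if it still leaves LC3 high.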